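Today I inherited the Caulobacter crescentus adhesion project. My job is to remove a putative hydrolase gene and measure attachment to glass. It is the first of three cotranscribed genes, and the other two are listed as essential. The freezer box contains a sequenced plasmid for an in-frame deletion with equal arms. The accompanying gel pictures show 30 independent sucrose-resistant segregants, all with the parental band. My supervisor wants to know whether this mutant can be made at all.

A harmless allele should appear in roughly half the segregants. Using 3/n, these gels put its frequency below about 10% with 95% confidence. Something is working against it, but I cannot yet blame loss of the hydrolase. The deleted stretch might contain a promoter for the two essential genes or stabilize their RNA, and a correct reading frame protects neither function.

I will check how relatives have been mutated here, then reuse the arms around a resistance cassette that points the same way as the operon. It needs its own promoter and must have no terminator behind it. I must spare the next gene's start codon and ribosome-binding site.

The antibiotic goes into the sucrose plates to remove revertants. PCR must then exclude leftover vector and any intact target. I will not excise the marker, since its promoter may be keeping the cells alive.

This design has only slight support, from another genus, so I will measure downstream transcripts against wild type and complement any adhesion defect with the hydrolase alone. If no mutant appears, I will supply both neighbors elsewhere and retry.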